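In murine leukemia virus-like particles made in human cells, the native Gag coding sequence can limit the supply of a Gag-fused base editor and so reduce editing. If you swap a new editor into a working backbone, you may blame the deaminase or DNA repair for what is partly a shortage of protein. In any delivery system, success with one cargo does not establish how much of another is delivered.

For the cytosine base editor AncBE4max, human-codon-optimize Gag in the MMLVgag-3xNES fusion and leave the Gag-Pol helper unchanged. This costs one new construct, roughly doubles the editor content of preparations, and raises editing in cultured human and mouse cells, severalfold at best. Other limits may persist, and editing in mouse embryos can remain low even with recoded particles. Recoding may load each particle better or simply yield more editor-bearing particles.

A workable recipe for a T75 flask seeded with 5 × 10^6 producer cells is 400 ng VSV-G, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid. Editor can be measured by ELISA against a FLAG tag on the cargo, and capsid by p30 ELISA.

The benefit is known for this fusion made in Gesicle 293T cells, and shouldn't be assumed for another cargo or producer line. If you are cloning a similar fusion anyway, make a recoded version alongside the native one. Compare independent preparations at nonsaturating doses across several sites. Match them by p30 if you need to distinguish better particles from more particles.

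When an existing fusion underperforms, blot it for editor and p30 beside a working Cas9 or ABE8e preparation made in parallel. If p30 is low, fix production. If editor per p30 is low, try recoding first. If content is similar, test the editor and guide by plasmid or mRNA delivery.

Good editing by that route points to cargo release, guide loading or a need for more editor or longer exposure. Poor editing despite confirmed expression means that the guide, deaminase or repair is the right place to look. An unsuitable editing window or sequence preference also calls for a different guide or enzyme, because recoding leaves the protein unchanged.

Keep native Gag where it already gives near-complete editing at a practical dose, as it can with Cas9 and ABE8e. Otherwise, recode it for the editor described here, and for other weak fusions, measure editor content before re-engineering the enzyme.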